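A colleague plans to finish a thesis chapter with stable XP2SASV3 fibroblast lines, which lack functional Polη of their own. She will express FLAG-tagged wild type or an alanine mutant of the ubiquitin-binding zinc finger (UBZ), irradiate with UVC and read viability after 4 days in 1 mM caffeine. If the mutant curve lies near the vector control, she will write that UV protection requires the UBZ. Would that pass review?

A curve like that arises from everything the substitution does to the protein, which may go beyond stopping ubiquitin binding. In these cells a UBZ point mutant can accumulate poorly on chromatin and rescue badly, while a nuclear-targeted truncation missing the entire domain reaches chromatin and rescues substantially. The mutation may have a side effect, or the truncation may bypass a real need of the full-length protein. Her comparison would never expose the disagreement.

She should add residues 1–511 carrying an artificial C-terminal nuclear localization signal, with expression and targeting signals matched across lines. Because this also removes the PCNA-binding motif PIP2, she needs a full-length PIP2 mutant as well. Alongside survival, she should extract irradiated cells with detergent and immunoblot the material that nuclease releases from the pellet. Counting foci would mislead her, since PIP2 mutants lack them yet reach chromatin.

The sentence should wait for those results. If the truncation rescues where her mutant fails, she should write that the requirement depends on the construct and next try deleting only the UBZ.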